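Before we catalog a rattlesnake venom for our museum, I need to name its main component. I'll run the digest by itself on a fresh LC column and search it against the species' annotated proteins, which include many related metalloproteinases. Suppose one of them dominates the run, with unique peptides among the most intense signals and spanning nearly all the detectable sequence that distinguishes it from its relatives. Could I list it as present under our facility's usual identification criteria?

Yes, on that evidence the usual call would be right.

The doubtful case in this family is a protein supported by weak peptides scattered over part of its distinguishing sequence. Venom from a snake lacking the gene can give that pattern and satisfy a two-peptide rule. Even broad coverage can mislead when positive and negative samples are combined in a tandem mass tag batch. You describe a venom run alone, with intense unique peptides along almost everything that can be scored. That is what a clear positive looks like, and it lies far above trace background.

Search with your normal enzyme and mass tolerance settings, include common contaminants and decoys, and filter at a 1% false discovery rate. Check the protein grouping as you ordinarily would, then save the peptide table, coverage map and database version with the specimen record. This identification gives you no reason to find a snake without the gene or commission another assay.

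If the run looks as you suppose, enter the metalloproteinase in the catalog as present.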